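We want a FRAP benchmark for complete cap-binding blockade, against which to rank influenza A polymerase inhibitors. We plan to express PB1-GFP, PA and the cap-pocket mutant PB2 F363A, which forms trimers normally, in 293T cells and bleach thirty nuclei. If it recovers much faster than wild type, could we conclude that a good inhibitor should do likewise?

Your benchmark assumes that one substitution removes one activity. But activities share structure, and when two fail together, the intended one gets all the blame. Some lipid-transfer mutants of ATG2A, for instance, reportedly also hold membranes together poorly, so their failure in cells can't be pinned on transfer.

Here the second activity is association with slow-moving RNA polymerase II (Pol II). F363A loses most of it despite assembling, which probably contributes to its roughly fourfold faster diffusion. You could reject good inhibitors for failing to match it.

So no. Purify candidate mutants through tagged PB1 and compare serine-5-phosphorylated Pol II per complex with wild type. Try F404A, which keeps Pol II and normal mobility. Labs disagree on whether it is defective, so confirm that your construct lacks cap binding and cap-dependent transcription. If it does and still moves normally, FRAP probably won't report cap blockade.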